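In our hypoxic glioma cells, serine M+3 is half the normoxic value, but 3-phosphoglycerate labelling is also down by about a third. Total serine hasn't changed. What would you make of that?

Much of the serine drop is probably inherited from its less labelled precursor. Dividing one half by two thirds gives 0.75, so the share of serine made from 3-phosphoglycerate is down by about a quarter. Calculate serine M+3 over 3-phosphoglycerate M+3 for each replicate and see whether that smaller difference holds up. Unchanged total serine tells you little, because uptake from the medium can maintain the pool.

For the remaining difference, I'd consider these possibilities:

- Serine may not have reached its labelling plateau. It takes hours, and slower-growing hypoxic cells may turn it over more slowly. If the ratios converge later, the source mix is the same and only the timing differs.
- Synthesis may really be lower. PHGDH needs NAD+, which becomes limiting in hypoxia, although some glioma lines induce the pathway. Restored labelling with about 1 mM alpha-ketobutyrate, which regenerates NAD+, would support this.
- Unlabelled serine may be diluting the pool through greater uptake or exchange with glycine. Measure serine in the spent medium, and check whether M+1 and M+2 have risen, which would suggest more exchange.

The 3-phosphoglycerate result deserves its own check, since it normally labels almost fully within minutes. Unlabelled carbon from glycogen, which hypoxic cells accumulate, is a good candidate, as is tracer glucose running out. Look at hexose phosphate labelling in your existing data and measure the glucose left in the medium.

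Next time, sample at about 1, 4, 8 and 24 hours, using 13C6-glucose at your usual concentration with dialysed serum. Equilibrate the medium in hypoxia overnight and quench inside the chamber if possible, because reoxygenation changes metabolism within minutes. Collect medium and cell counts too, as much newly made serine can be exported. If 3-phosphoglycerate stays diluted, include tracer throughout the hypoxic period so that glycogen labels as well.

For now, you can report a smaller glucose contribution to serine, but a lower synthesis rate needs the time course.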